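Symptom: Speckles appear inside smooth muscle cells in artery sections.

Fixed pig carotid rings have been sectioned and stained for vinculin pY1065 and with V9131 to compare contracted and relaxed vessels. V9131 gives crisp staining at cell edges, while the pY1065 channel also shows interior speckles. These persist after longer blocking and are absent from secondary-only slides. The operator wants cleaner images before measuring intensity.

Action: Test the speckles before removing them. Total vinculin monoclonals can miss phosphorylated protein, possibly because its shape differs. This happens with pY822 in developing mouse heart and has been reported for pY1065, although your arteries need their own check.

Look for loss after phosphatase treatment and agreement with another pY1065 antibody. Both support specificity without proving it. If the speckles pass, include them. Outline cells and borders with independent markers, subtract background, and report whole-cell intensity plus mean border intensity divided by mean interior intensity. A V9131 mask would discard them.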